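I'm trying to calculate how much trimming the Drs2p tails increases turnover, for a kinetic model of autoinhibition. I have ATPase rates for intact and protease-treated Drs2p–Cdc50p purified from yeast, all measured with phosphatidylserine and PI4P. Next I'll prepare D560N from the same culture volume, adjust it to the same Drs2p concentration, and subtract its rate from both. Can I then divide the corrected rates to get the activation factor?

Adjusting D560N "to the same Drs2p concentration" is likely to mean concentrating it heavily. That mutation leaves both Drs2p and Cdc50p poorly expressed, so little complex reaches the eluate. Contaminating ATPase activity can persist even when gels look clean, and concentrating it makes your blank too large. Oversubtraction hurts the smaller rate proportionally more, exaggerating activation. An unconcentrated blank is also unreliable, because contaminants attached to the complex will have been depleted.

Start by making E342Q your control. It is defective in dephosphorylation, holds on to Cdc50p and purifies as well as wild type. It should still accept phosphate, so D560N remains useful if your model needs a phosphoenzyme-free reference.

Next, grow small cultures of all three strains together and immunoblot equal total membrane protein for both subunits. A shortage at this stage cannot be fixed at the column.

Purify on a pilot scale and load by culture volume, next to a wild-type dilution series. Matching Drs2p across lanes would conceal the shortage. Calculate r as mutant complex per litre over wild-type complex per litre. You need your usual volume divided by r, so abandon any mutant for which that is unrealistic. Matching concentrations could also multiply background by about 1/r. You must measure r yourself, as the evidence for the deficit is only qualitative.

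Then assay every preparation, intact and trimmed, with and without PI4P, keeping phosphatidylserine throughout. Compare backgrounds per volume of identically prepared eluate. Before trimming, E342Q should match wild type in both subunits and background. It should show no PI4P response, and should fail to rescue a drs2 deletion strain.

Finally, divide each wild-type PI4P-dependent difference by the amount of complex, and take the trimmed-to-intact ratio. Report this as the change in PI4P-dependent turnover. If the intact difference is indistinguishable from zero, report the two rates separately.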